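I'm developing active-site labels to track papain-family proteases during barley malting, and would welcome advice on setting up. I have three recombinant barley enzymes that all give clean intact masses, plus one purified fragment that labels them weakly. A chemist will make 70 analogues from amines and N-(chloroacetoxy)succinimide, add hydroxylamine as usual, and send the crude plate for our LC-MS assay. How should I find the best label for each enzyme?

Ask your chemist to hold back the hydroxylamine and send amine-free reaction mixture first. Quenching removes ester that could acylate your proteases, but the carried-over quencher makes some proteins lose their MS signal. Whether barley enzymes are affected is uncertain, and one cannot vouch for the other two.

For every protease, set up four samples containing solvent, hydroxylamine, quenched blank or untreated blank. Match your screen's concentrations, buffer, temperature and duration, then inspect total protein counts and mass shifts.

Where counts hold up, quench a portion of the library just before use, at that same concentration. Where they drop, use untreated library, so long as the untreated blank leaves most of the enzyme at its original mass. A strong ladder of roughly 76 Da additions means you need less ester or purified products.

Run reagent-only controls beside the analogues. Within each enzyme and treatment, shortlist those giving more of the correct single adduct than your original fragment at equal concentration, and eliminate multiple labellers. Finally, repeat with purified material and test selectivity in malt extract.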